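Read a T cell screen hastily, and you'll decide that cells which don't multiply on meeting a tumour can't kill it. Some of them can. Dividing may require additional encouragement that the tumour doesn't give, so immunologists who want to find killers have to measure killing.

Notice what travels beyond immunology: when a signal has requirements of its own, silence may mean only that those weren't met. Let's try that on another job.

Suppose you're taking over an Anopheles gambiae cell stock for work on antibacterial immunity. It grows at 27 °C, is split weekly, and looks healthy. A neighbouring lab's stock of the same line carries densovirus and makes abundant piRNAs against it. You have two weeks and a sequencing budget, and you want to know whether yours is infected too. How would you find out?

It's tempting to look for the same piRNAs. But then you're asking the host to report on its guest, and a host that doesn't respond reports nothing. Infection is our killing, and small RNA production is our cell division. You could end up studying immunity in infected cells that you believe are clean.

And here is something analogy alone couldn't tell you. Two stocks of one mosquito line can both carry densovirus, with viral small RNAs plentiful in one and essentially missing from the other. The producer may have integrated some viral sequence, but that's unproven.

So even a beautiful library without viral reads leaves your question open. Extract total RNA from your own cells, prime the cDNA randomly, and amplify two viral regions plus a host control. Check that the two agree, and if you suspect an integrated fragment, test outside the piRNA-producing segment.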